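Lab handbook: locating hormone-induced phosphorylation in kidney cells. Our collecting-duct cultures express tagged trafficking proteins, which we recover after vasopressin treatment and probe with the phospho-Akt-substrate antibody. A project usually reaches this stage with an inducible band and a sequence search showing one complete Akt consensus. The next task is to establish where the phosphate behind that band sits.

1. Map treated and untreated protein by mass spectrometry, recording uncovered regions. A sequence search cannot tell you which residues respond.
2. Shortlist every responsive site with basic residues just upstream. The antibody can bind PKA-type sites missing the −5 arginine, so one consensus hit may accompany several detected sites.
3. Build single and combined alanine mutants together. With several candidates, expect any single mutant to keep a band.
4. Blot each with and without vasopressin, normalizing to recovered protein to correct for yield. Calculate retention as (mutant stimulated − mutant basal)/(wild-type stimulated − wild-type basal). Measure this every time, because existing evidence is too limited to predict each site's share.
5. Add substitutions until induction reaches background, then check function, since a damaged protein could also lose signal. Restore sites individually if you need to prove each is detected.
6. Confirm sites on endogenous protein with mutant-validated, site-specific antibodies, because overexpression can alter phosphorylation.
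7. Test the kinase with agonists and inhibitors alongside known substrates. The antibody's name does not identify it.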